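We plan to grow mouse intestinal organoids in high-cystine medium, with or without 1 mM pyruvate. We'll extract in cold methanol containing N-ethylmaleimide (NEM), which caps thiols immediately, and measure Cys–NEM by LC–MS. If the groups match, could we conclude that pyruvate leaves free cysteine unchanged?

**Best answer:** Most people would fear oxidation in the extract, but immediate capping covers that. My concern is that your signal may have two sources. A total credited to one source overstates it whenever another contributes unequally between groups. In stool fermentations, acids carried in with digested food pass for microbial products, because the water control lacks them.

Your second source would be cysteine reversibly bound to pyruvate. In high-cystine cancer cells, even 0.5 mM NEM draws it back out, which can conceal a fall in free cysteine. Suspect this in organoids too.

So no: Cys–NEM reports free plus bound. Extract parallel wells in plain 80% methanol and measure 1DC and 3GC, the irreversible conjugates that cysteine forms with triose phosphates in living cells, as relative surrogates. Check that they follow medium cystine and that triose phosphates hold steady. If pyruvate sequesters cysteine, both should fall while its adduct, 2MTDC, rises.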